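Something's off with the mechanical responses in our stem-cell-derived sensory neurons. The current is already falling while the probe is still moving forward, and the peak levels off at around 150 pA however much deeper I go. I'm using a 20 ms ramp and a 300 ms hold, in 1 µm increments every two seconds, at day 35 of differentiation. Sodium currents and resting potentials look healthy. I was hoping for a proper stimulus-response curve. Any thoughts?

Your ramp is probably too slow. These neurons usually have PIEZO2-like currents that inactivate within a few milliseconds, so the first channels close before the probe arrives, and the extra depth adds little to the peak.

I'd work through it in this order:

1. Shorten the ramp to about 2 to 5 ms, as fast as the probe moves without ringing. Compare it with 20 ms at the same depth in one cell. A larger peak supports this explanation. For the curve, keep velocity constant, starting around 1 to 2 µm/ms.
2. Allow 10 to 20 seconds between steps and cut the hold to 100 to 150 ms, since two seconds may leave channels inactivated. Repeat one mid-sized step at both intervals to see whether the response fades.
3. Watch whether the soma rolls or the probe slides off, since deeper commands then add no indentation. Use a 3 to 4 µm polished tip at a steeper angle on well-attached cells.

If the plateau survives all that, 150 pA may be what these cells have at day 35, as healthy sodium currents don't guarantee mature mechanotransduction. Check PIEZO2 expression and try cultures two or three weeks older.

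Once the ramp is faster, use 0.5 µm increments measured from first contact, so you catch enough points on the rising part of the curve.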